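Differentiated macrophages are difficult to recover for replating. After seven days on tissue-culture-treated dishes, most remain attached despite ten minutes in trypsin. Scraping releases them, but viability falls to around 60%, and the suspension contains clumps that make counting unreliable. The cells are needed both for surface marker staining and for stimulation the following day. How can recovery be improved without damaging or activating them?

Change the plastic first. Macrophages grip tissue-culture-treated dishes tightly and resist trypsin, which can also cleave surface markers. Assuming these are bone marrow or monocyte-derived cells, I would do the following:

1. Differentiate them on non-treated bacteriological Petri dishes, keeping your usual medium and M-CSF.
2. Rinse twice with calcium- and magnesium-free PBS, since attachment depends on these ions.
3. Add 5 ml of cold PBS with 2 to 5 mM EDTA per 10 cm dish and leave at 4°C for 10 to 20 minutes, until the cells round up.
4. Pipette gently across the surface, avoiding bubbles, and collect into cold complete medium in polypropylene tubes. Repeat once if needed.
5. Spin at 300 g for five minutes, flick the pellet loose and resuspend. The clumps are probably held together by DNA from dead cells, so they should largely disappear. If not, use DNase I at 50 to 100 µg/ml for ten minutes in EDTA-free medium, then a 70 µm strainer.
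6. Stain one portion immediately on ice with Fc block and a viability dye. Replate the rest with M-CSF, at about 50,000 per well of a 96-well plate, and rest overnight before stimulating.

You should get around 90% viability. For cells already on treated dishes, try Accutase for 15 to 20 minutes at 37°C, then ease off the remainder with a cell lifter. It can reduce some markers, including CD163 and CD206, so compare staining against EDTA-lifted cells once.

If recovery remains poor, temperature-responsive UpCell dishes release cells without enzymes, at a higher price. Alternatively, differentiate the stimulation cells directly in their assay wells and lift only a parallel dish for staining, accepting less control over final cell number.

On the first run, compare unstimulated replated cells with undisturbed cells for TNF release, using LPS as a positive control. Similarly low baselines are good evidence that the overnight rest is enough.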